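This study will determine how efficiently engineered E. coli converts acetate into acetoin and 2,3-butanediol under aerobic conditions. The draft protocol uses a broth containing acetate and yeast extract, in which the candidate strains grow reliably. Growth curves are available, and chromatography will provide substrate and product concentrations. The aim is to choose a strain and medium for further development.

Net yield will be (summed diols with acetate − summed diols without) / acetate consumed. Yeast extract can sustain growth while almost no product comes from acetate, and a control can only expose that failure. We will therefore switch to buffered mineral medium with trace metals, vitamins, 5 g/L acetate and one initial dose of about 0.9 g/L aspartate. Hosts lacking ldhA and adhE will be preferred despite the aeration. Because the aspartate requirement depends on the strain, we will test several doses, including zero, and retain the lowest that maintains net production.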